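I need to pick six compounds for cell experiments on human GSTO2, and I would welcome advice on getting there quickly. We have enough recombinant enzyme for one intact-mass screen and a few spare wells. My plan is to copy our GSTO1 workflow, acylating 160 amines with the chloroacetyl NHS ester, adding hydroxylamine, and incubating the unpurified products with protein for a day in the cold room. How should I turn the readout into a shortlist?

Spend the spare wells first, because your shortlist depends on readable spectra. Hydroxylamine costs some proteins their signal, and GSTO1 cannot tell you whether GSTO2 is among them. Run the whole cold incubation with vehicle, hydroxylamine alone, and quenched and unquenched no-amine blanks, then compare absolute protein intensities.

Keep the quench if the signal survives. If it drops, go without, so long as the unquenched blank shows little acylation, and include reagent-only controls. Shortlist the strongest single labellers, excluding any that add repeatedly. Purify and remeasure them before treating cells.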